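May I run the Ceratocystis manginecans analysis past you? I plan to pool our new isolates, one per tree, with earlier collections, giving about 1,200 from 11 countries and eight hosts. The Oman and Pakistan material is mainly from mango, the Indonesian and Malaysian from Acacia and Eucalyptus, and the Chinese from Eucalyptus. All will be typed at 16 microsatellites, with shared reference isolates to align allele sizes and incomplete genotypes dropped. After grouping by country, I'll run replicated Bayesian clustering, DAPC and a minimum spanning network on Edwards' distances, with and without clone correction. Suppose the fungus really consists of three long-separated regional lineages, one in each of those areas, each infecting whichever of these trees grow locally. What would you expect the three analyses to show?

Long separation should leave the three lineages with different alleles or frequencies at many of the 16 loci, and the selfing and clonal spread typical of Ceratocystis would preserve those differences. The question is what could distort this signal while the reference isolates and replicate runs looked fine.

One candidate is the overlap between host and country, since mango comes mainly from Oman and Pakistan. However, the analyses work on genotypes, so uneven host sampling creates clusters only if the fungus is genetically divided by host. Under the stated supposition, each lineage infects whatever grows locally, leaving little such division. Eucalyptus also provides a check across regions, and Acacia and Eucalyptus provide one within Southeast Asia. Only the mango group would remain hard to attribute to geography from these data alone.

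Another is the dropping of incomplete genotypes. A primer-site mutation fixed in one lineage could remove that lineage while the references amplified perfectly. This would require failure in most isolates from a region, which is unlikely for markers that work within the species and would be obvious from a tally of exclusions by country.

Finally, abundant clones can form their own Bayesian clusters, and unequal group sizes can favour two clusters over three. This may affect the preferred number, but clone correction reduces it, and DAPC and the network do not assume linkage equilibrium.

The three analyses should therefore agree on three main groups: Oman with Pakistan, Indonesia with Malaysia, and China. Bayesian assignments at K = 3 should show little admixture, DAPC should gather the countries into three separated clouds, and the network should show three groups joined by long edges. Malaysian and Indonesian Eucalyptus isolates should sit with local Acacia isolates, apart from Chinese Eucalyptus isolates. Clone correction should shrink the dominant genotypes' weight while preserving these divisions.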